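A hasty reader would take a normal gene-delivery titre as proof that a baculovirus stock is undamaged. This laboratory vehicle can also carry free protein inside its envelope. Filtering the concentrated stock can sharply cut protein delivery while sparing gene delivery, probably because the envelope shears and spills its contents.

High activity is equally deceptive in formate hydrogenlyase, a bacterial enzyme complex. Purified in an oxygen-free atmosphere containing hydrogen, it retains hydrogenase activity but loses almost all of its FdhF subunit, possibly because hydrogen loosens an already weak contact. The shared pattern is that preparation preserves the feature being checked while removing a less secure one.

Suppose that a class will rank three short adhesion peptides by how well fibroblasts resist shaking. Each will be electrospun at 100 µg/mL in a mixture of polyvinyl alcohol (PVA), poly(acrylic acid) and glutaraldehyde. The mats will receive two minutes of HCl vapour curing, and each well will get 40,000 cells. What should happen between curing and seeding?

The acid must be separated from a material whose test ingredient is merely blended in, and separations seldom remove only their target.

| Part | Baculovirus | Enzyme | Mat |
|---|---|---|---|
| Step | Filtration | Purification | First wash |
| What survives | Gene delivery | Hydrogenase activity | Fibres |
| What is lost | Protein cargo | FdhF | Peptide |

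After washing in water or medium, all three mats would behave like plain PVA, and the class would reject peptides that were no longer there.

The first two problems are managed by moving or changing the damaging step. The mats instead need a protective treatment, whose mechanism is unknown. Keep them dry, then immerse them in 1 M NaOH for 12 hours at room temperature before any washing. This retains blended peptide, but confirm that each candidate tolerates alkali. Wash with medium until the pH equals that of fresh medium, then sterilise and equilibrate. Give peptide-free controls the same NaOH soak, since base alone can alter adhesion.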